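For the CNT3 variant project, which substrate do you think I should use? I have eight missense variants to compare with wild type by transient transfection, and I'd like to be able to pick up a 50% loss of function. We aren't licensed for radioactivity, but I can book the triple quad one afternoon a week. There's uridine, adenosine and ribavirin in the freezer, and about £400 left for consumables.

I'd use ribavirin. CNT3 transports it well and cells contain none, whereas uridine has an endogenous background and adenosine is metabolised too quickly. The catch is that ribavirin and uridine share the 245 to 113 transition, so first inject both and confirm that your column separates them.

- Start with 5 µM for two minutes at 37 °C in sodium buffer, after checking linearity with wild type over one to five minutes. Staying below Km lets you see affinity defects too.
- Include 10 µM dipyridamole to block equilibrative transport. Wash three times ice-cold, then extract in 80% methanol.
- Run wild type and empty vector on every plate, with triplicate wells and at least three independent transfections. Subtract the vector signal and normalise to protein and a cotransfected reporter.
- Spend the money on labelled ribavirin as internal standard, getting a quote first. Extracts can wait at -80 °C for your slot.

Before screening, aim for wild type at least five times background and replicate CVs below 15%. Wild type at half the substrate concentration makes a handy mock 50% loss.

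If the peaks won't separate, buy stable isotope labelled uridine as the substrate instead, which is also better if your question concerns natural nucleosides. Check surface expression of any hits to distinguish poor trafficking from poor transport.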